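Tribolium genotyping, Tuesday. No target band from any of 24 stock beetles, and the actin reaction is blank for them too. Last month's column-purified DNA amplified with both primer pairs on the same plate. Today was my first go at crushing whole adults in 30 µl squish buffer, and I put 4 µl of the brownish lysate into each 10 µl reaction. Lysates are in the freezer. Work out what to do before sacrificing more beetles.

I've most likely inhibited the PCR with too much crude lysate. The purified DNA worked, so the primers, mix and cycling are fine. Whole adults bring pigment and defensive quinones, and my lysate made up 40% of each reaction. No more beetles are needed yet.

I'll thaw three lysates, heat them at 95 °C for ten minutes in case proteinase K is still active, and spin hard. Then I'll test 1 µl of supernatant at 1:10, 1:50 and 1:100 in 10 µl actin reactions for 35 cycles, with BSA at about 0.4 µg/µl. Alongside go water, purified DNA alone, and purified DNA spiked with each dilution.

If a dilution works, I'll use it for all 24. If the spiked reactions fail too, inhibitors remain, so I'll clean the lysates on columns. If the spikes work but lysate alone stays blank, too little DNA was released. In that case I'll add fresh proteinase K to 200 µg/ml, digest for an hour at 55 °C, and inactivate again.

Next time I'll use a leg or two in 20 to 30 µl, or a whole beetle in 100 to 200 µl, and keep lysate to a tenth of the reaction at most.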